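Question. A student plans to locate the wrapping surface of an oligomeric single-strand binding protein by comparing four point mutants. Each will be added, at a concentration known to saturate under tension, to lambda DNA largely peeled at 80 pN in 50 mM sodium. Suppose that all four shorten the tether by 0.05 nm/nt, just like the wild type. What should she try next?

Model answer. Unequal affinities would normally cloud the comparison, but every protein is saturating. Consider instead that her tether includes a second, slack strand. Tying a loose spring alongside a stretched one produces a contraction set by the springs, whatever does the tying.

All five proteins are probably linking the peeled complement to the taut strand. A mutant that has lost wrapping but retains linking would look normal, and she would wrongly dismiss the residue.

Before making more mutants, she should fit bare single-stranded DNA and subtract its extension at 40 pN from that at 80 pN. This difference, the effect of sharing the load without any wrapping, is about 0.05 nm/nt: her entire signal. She should then attach both beads to one strand, digest the other with an exonuclease, and repeat in the same buffer. If coupling is responsible, most of the shortening at 80 pN should vanish. She can then compare the mutants on that substrate at forces down to 10 pN, where wrapping is less suppressed.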